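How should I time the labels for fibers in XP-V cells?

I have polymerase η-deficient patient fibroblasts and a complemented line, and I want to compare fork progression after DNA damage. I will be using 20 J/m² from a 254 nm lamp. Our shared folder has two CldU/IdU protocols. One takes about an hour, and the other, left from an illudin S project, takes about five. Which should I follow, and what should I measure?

Follow the short one, with irradiation between consecutive pulses.

The long protocol presumably includes about three hours in drug-free medium before IdU. That makes sense for illudin S, which requires activation and goes on affecting replication more strongly after it has been washed away. Labeling too soon with such a drug can make deficient cells appear healthy, so it is worth losing the connection between the tracks.

Your damage comes from a 254 nm lamp. DNA absorbs that light directly, and the photoproducts are there by the time you switch it off. Forks can run into them from the start of the second pulse, so you can use the standard procedure:

1. Seed both lines so that they are growing actively, with irradiated and mock dishes for each. Check the lamp output with a UV-C meter.
2. Incubate in 25 µM CldU for 30 minutes.
3. Rinse with warm PBS and aspirate it.
4. Take off the lid and deliver 20 J/m². Keep mock dishes drained for the same time.
5. Immediately add warm medium containing 250 µM IdU for 30 minutes.
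6. Stop with cold PBS and collect the cells. Lyse, spread, fix, denature and immunostain as you normally would.
7. On coded slides, select well-separated fibers where CldU runs directly into IdU. Measure both segments and calculate IdU length / CldU length for each fiber.

Mock ratios should center near one because the pulses are equally long. If they do not, check your timing, handling and staining before interpreting the irradiated samples. Then compare how far UV shifts the distribution in each line, using independent repeats. A greater fall in the XP-V cells than in the complemented cells would indicate that polymerase η helps forks progress through the damage.

Borrowing the long wait would only weaken this experiment. Forks would terminate and new ones would start, some lesions would be repaired, and you would lose the before-and-after comparison at each fork.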